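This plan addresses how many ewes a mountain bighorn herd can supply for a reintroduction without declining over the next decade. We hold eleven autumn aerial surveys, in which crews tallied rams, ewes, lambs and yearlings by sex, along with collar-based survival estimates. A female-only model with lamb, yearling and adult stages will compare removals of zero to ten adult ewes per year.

Most analysts would begin by multiplying lambs per recorded ewe by the number of breeding females. However, crews often tally a variable, unknown fraction of male and female yearlings as ewes, despite having yearling categories. The resulting loss of recruitment can lower modeled growth by a few percentage points, enough to conceal the entire surplus available for removal.

We will therefore calculate yearly R = lambs / (ewes + all yearlings). Each projection step will apply survival, advance the stages, and add 0.5 × R × (A + 2Y) female lambs, using that autumn's ratio, adult females A and yearling females Y. The 2Y accounts for nonbreeding yearlings of both sexes in the denominator. Omitting it would again understate the surplus.

After verifying that this recovers the lambs in a herd of known composition, we will subtract each candidate removal after every census and select the largest that avoids decline.

We assume that crews encounter both yearling sexes equally often. Pooling will not compensate for overlooked lambs.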